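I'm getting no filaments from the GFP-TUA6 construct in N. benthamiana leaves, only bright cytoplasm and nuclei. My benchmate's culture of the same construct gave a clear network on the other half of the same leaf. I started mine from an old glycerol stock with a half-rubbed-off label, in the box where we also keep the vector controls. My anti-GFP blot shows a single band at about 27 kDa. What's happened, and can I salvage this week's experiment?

You've almost certainly grown the free GFP vector control. GFP alone is about 27 kDa and fills the cytoplasm and nucleus, whereas GFP-TUA6 should run near 77 kDa and stay largely out of nuclei. Your benchmate's half of the leaf clears the plant and microscope. A rearranged plasmid in the old stock is a distant second, and the fix is the same.

You can probably save the week, since you only need three or four days. Start an overnight culture today from your benchmate's working strain, at 28 °C with the usual antibiotics, or use their fresh culture if there's any left. Resuspend in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone, and leave it for two hours. Match their density, or try OD600 values of 0.1 and 0.3, since too much expression hides the filaments in haze. Infiltrate fresh leaves on two or three plants and image the outer epidermal cortex after two to three days.

If you need images sooner, ask to use your benchmate's half of the leaf or any spare plants while they're still expressing, staying well clear of your patch. Your existing images may serve as a free GFP control once you've confirmed what the strain is.

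To do that, run colony PCR on both cultures with a forward primer in GFP and a reverse primer in TUA6, including the known vector control. Only your benchmate's should give the fusion product. Sequencing would distinguish a mix-up from a deletion, but don't hold up the infiltration for either test. If the working strain isn't available, retransform Agrobacterium with verified plasmid, which adds two to three days.

Finally, pull the doubtful tube from the box and make yourself a new glycerol stock from a verified colony, with a freezer-proof label.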